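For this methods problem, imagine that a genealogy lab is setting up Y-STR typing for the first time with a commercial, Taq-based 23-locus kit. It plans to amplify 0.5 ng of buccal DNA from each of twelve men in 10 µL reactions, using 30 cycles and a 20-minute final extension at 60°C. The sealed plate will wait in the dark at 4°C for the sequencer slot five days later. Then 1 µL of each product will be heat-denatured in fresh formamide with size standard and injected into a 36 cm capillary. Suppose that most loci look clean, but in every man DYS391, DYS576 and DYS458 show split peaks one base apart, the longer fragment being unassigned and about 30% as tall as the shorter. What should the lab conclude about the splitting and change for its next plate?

Peaks one base apart usually suggest incomplete adenylation, for which the remedy is less template or a longer final extension. That diagnosis assumes the longer peak is the true allele, because kit ladders represent the adenylated product and the unfinished form runs one base short. Here the longer peak is the unassigned one. Provided the shorter matches the ladder, the main product is already adenylated and the artifact runs one base beyond it.

A sizing shift could reverse the assignments, but it should also displace neighboring loci, and most look clean. Microvariants or duplications would not occur at the same three loci in all twelve men, and contamination should give recognizable alleles. Ordinary stutter at these loci lies four bases away. Overloading is unlikely to explain it at 0.5 ng, even in 10 µL, and would favor the shorter, unadenylated form anyway. Heating in fresh formamide argues against poor denaturation, while a failing capillary should affect peaks more widely.

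That leaves the five-day wait. Kit protocols generally assume that products are run promptly or frozen. Sealing and darkness prevent evaporation and bleaching, but the products remain with nucleotides and Taq, which survives cycling and is slowed rather than inactivated at 4°C. Over days it could add a second untemplated nucleotide. Such addition depends on the fragment's end, which is set by the primer, so the same loci would be affected in every man. A faulty primer lot could also be locus-specific, and remains a less likely alternative.

The lab should read the splitting as an artifact, most likely extra nucleotide addition during refrigerated storage. It should leave the template, cycling and final extension unchanged, and either run the next plate the same day or freeze it at −20°C straight after cycling. The extra peaks should then largely disappear.

An artifact is nearly certain, while the storage mechanism is probable but unproven. As a check, hold aliquots of a few reactions at 4°C for five days and inject them beside their frozen counterparts.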